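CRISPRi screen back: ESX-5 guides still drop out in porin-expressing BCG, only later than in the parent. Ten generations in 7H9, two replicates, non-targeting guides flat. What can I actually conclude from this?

ESX-5 knockdown still costs fitness in porin-expressing BCG in 7H9. The delay fits partial rescue, but does not establish it.

- Slower growth or weaker repression in the porin strain could also delay dropout, and flat non-targeting guides exclude neither.
- Ten generations and two replicates cannot reliably separate slow growth from eventual arrest.
- 7H9 may mask fuller rescue, since its copper and zinc can each inhibit porin-expressing ESX-5 knockdowns in M. tuberculosis, and possibly BCG.

First, compare unrelated essential genes between your screens, per population doubling. If their guides also drop out later, suspect a general difference in CRISPRi kinetics. If the delay is specific to ESX-5 across several guides and both replicates, partial rescue is the best reading. Confirm it with two or three individual guides in both backgrounds, measuring knockdown, growth and CFU over about 20 generations, in standard 7H9 and a version made with neither copper nor zinc.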